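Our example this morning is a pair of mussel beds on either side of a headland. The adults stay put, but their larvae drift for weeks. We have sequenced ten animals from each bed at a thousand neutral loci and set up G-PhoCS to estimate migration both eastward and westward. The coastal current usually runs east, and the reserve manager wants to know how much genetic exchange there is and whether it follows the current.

Run the analysis at least three times, from different random seeds, before you believe any direction. That matters most because drifting larvae can easily deliver more than one effective migrant per generation, and in that range one chain may favour eastward flow while another favours westward flow of quite a different strength. Each can look beautifully mixed. We think this happens because the beds approach panmixia, which erases most directional information. If your only run happened to match the current, you would never question it.

Next, turn each run's output into migrant numbers. Eastward Nm equals the mutation-scaled eastward rate, M, times the eastern bed's mutation-scaled size, θ, divided by four. Westward Nm takes the westward rate and the western θ.

Now compare. Where the runs agree and both values stay under about one, give the directions and credible intervals. Where either goes over, both fall under suspicion. Pooling discordant chains merely hides the trouble, and nobody has an established factor to correct it.

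Do you still want to claim eastward flow? Then test the program where you know the answer. Simulate sequences using these beds' sizes, their separation time and our sampling. Make migration one-way in some datasets and equal in others, at 0.01, 0.1, 1, 2 and 10 migrants. Analyse each repeatedly, exactly as you did the mussels. You need one-way flow to point correctly and equal flow to stay equal. Support for the threshold is limited, so this is also how you learn where your own data become unreliable.

When you write up, include every chain. You may quote the highest Nm, provided you call it the maximum, because picking it pushes the figure upward. Add outside evidence of mixing, such as negligible FST.

And unless both the repeats and the simulations allow a stronger statement, a high estimate lets you tell the manager only that the beds exchange genes extensively, in an amount and direction we cannot pin down.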